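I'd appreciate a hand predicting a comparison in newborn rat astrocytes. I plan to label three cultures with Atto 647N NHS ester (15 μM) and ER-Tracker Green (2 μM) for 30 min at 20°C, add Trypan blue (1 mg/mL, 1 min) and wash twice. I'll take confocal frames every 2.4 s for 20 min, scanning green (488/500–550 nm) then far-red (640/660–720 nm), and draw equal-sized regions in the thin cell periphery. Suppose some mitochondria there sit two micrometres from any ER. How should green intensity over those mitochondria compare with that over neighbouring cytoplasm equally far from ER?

I'll start with what the green channel sees, which is anything excited at 488 nm that emits at 500–550 nm. Atto 647N is cationic and lipophilic, so it should concentrate in mitochondria, and I wonder whether it could leak into that channel. It absorbs very little at 488 nm and emits above roughly 650 nm, and the scans are sequential, so leakage should be negligible. Residual Trypan blue also fluoresces in the red and would not create green mitochondria.

Could nearby ER blur into the regions? Lateral resolution is roughly a quarter of a micrometre, making the gap about eight times larger. The thin periphery leaves little room for ER hidden above or below, and any faint haze should affect both regions similarly because they are equally far from ER.

Next I ask what would be green in a mitochondrion with no ER nearby. Flavoproteins fluoresce in this window, but they are normally faint at settings suited to a bright BODIPY dye. ER-Tracker Green is a lipophilic glibenclamide conjugate, so some binding to mitochondrial membranes or sulfonylurea-binding proteins is conceivable. To change the comparison materially, though, it would have to outline mitochondria at an appreciable fraction of ER brightness. The probe normally gives a predominantly ER pattern, and 2 μM is close to its usual working concentration, so I have no good reason to expect that. An unstained dish and an ER-Tracker-only dish would size any small excess.

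I therefore expect green intensity over those mitochondria to be about the same as in the neighbouring cytoplasm, with both near background and well below ER tubules. The mitochondria should stand out clearly only in far-red.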